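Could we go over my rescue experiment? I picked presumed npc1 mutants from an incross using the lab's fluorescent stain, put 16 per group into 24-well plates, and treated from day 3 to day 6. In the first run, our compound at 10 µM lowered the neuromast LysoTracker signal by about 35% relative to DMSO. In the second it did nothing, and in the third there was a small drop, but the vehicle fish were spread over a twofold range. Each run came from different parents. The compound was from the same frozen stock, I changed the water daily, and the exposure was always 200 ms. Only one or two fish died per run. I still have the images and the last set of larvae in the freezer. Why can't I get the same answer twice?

My first suspicion is that your groups contain different numbers of true mutants. Mis-sorted siblings have low neuromast signal, so a few extra in one group can mimic or mask a rescue, and they would also explain the twofold vehicle spread. Check how soon after staining you sorted, because at day 3 mutants are only slightly brighter until LysoTracker has washed out of their siblings. For now, the compound is neither confirmed nor ruled out.

I'd check these in order:

1. Genotype the frozen larvae individually. If you can match them to images, reanalyse run three with homozygotes only. Dim vehicle fish turning out to be siblings would largely settle it. Even unmatched larvae will tell you how accurate the sort was.

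2. Look for staining and imaging variation, since a fixed 200 ms doesn't control dye loading, washout or focus. Plot intensity against acquisition time and check for saturated pixels. Then remeasure the same three to five neuromasts blind, subtracting background and averaging to one value per fish. A trend with time calls for small, staggered staining batches containing every treatment.

3. Consider clutch differences, which you can't currently separate from day effects. Run two or three clutches on the same day, splitting each across all treatments and comparing with its own vehicle group.

4. If those are clean, 10 µM may be marginal or the stock may be deteriorating, given that the first run was best. Compare fresh and old stock, check for precipitate, and make single-use aliquots.

For the next run, stain with LysoTracker Red at day 3, rinse, and leave the larvae in dye-free water for about two hours. Once wild types stained alongside have faded, keep those whose olfactory placodes are still bright, roughly a quarter of the clutch. Randomise about 24 fish per group, and genotype every one after imaging to confirm that the sort works for your allele. Test 3, 10 and 30 µM with matched DMSO, and include untreated siblings and a positive control of about 2.5 mM hydroxypropyl-beta-cyclodextrin. Check that the neuromasts are intact too, because hair cell toxicity also lowers the signal.

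If cyclodextrin works in confirmed mutants across clutches and your compound doesn't, the first result was probably spurious. If both work, confirm with filipin, since simply raising lysosomal pH also dims LysoTracker.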